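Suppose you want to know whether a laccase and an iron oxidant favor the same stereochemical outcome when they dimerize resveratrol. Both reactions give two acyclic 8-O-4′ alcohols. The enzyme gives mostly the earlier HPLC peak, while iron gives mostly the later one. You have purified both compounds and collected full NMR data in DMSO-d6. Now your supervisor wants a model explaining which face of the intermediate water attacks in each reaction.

Before you draw any transition states, notice that swapping the product labels would turn your whole explanation backwards. So how will you decide which peak is threo?

Many of you will say the vicinal coupling. In this solvent, however, erythro rises well above its textbook 3–4 Hz and lands practically on top of threo, slightly beyond 6 Hz. A tenth of a hertz between them tells you nothing. ROE cannot choose for you, and both measurements remain uninformative when the 7′-hydroxyl is replaced by an ether.

Look instead at carbons 7′ and 8′, identified by HSQC and HMBC in identically recorded spectra. Take as threo the compound in which both lie about half a ppm to one ppm further downfield. Next, change to acetone-d6 and measure the splitting of H-8′. You want that same compound near 7 Hz and the other about a hertz lower.

If the answers agree, label your peaks and build the model, remembering that its support is NMR precedent without crystal structures. If they disagree, your labels stay provisional, and so does your mechanism.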